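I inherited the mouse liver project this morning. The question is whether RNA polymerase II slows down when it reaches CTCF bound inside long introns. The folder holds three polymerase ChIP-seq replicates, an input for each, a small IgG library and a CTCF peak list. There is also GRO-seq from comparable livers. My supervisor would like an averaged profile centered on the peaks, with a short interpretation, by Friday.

My first impulse is to average the ChIP and look for a peak, but I could get one without any extra polymerase. These sites can be two to three times as abundant in the starting chromatin, probably because open regions fragment and are recovered more easily. Mappability correction won't fix that, our thin IgG may miss it, and unbound positions needn't share it. I need to know whether ChIP rises more than input does.

I'll first confirm that the inputs came from the same livers and protocol and have similar depth, since a poor match undermines everything else. All libraries get identical treatment: I'll deduplicate each replicate, pool, and count every read once at its midpoint.

Each CTCF site then needs an unbound control in its own transcript, equally far from the corresponding splice site. Summing across sites gives me ChIP and input counts per bin at CTCF (Ct, It) and at controls (Cc, Ic). I'll widen the bins if input is sparse and draw all four curves, followed by Ct/It and Cc/Ic. My effect size is R = (Ct/It)/(Cc/Ic), which cancels library sizes.

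Each bin gets Fisher's exact test on [[Ct, It], [Cc, Ic]]. I'll also test a central window against two flanks that together equal its width. For calibration, I'll shuffle site labels, keeping each site's ChIP and input together, until the share of bins with P < 0.01 settles. If that clearly exceeds 1%, I'll tighten the cutoff. Transcription start sites should stay enriched after normalization, so I'll check them too.

If R sits near one, I'll write "no detectable enrichment beyond input," which still allows pausing at a few loci. If it is higher, I'll look for a dip in the denominator. Active promoters and heavily transcribed genes can exceed input spuriously, so I'd also need independent evidence. A polymerase knockout isn't viable, so I'll look for a coincident sense-strand GRO-seq peak before suggesting a pause.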